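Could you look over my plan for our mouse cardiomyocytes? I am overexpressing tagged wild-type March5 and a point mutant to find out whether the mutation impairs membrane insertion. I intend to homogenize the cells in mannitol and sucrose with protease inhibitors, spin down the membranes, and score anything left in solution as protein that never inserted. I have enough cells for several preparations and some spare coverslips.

Soluble March5 may have inserted normally and then detached during preparation, so your score could substantially overstate insertion failure. For each construct, homogenize half the cells on ice with 10 µM NMS-873 and half with vehicle. This targets p97, the suspected extractor. Remove nuclei, centrifuge at 3,000 × g followed by 100,000 × g, and calculate soluble signal over total recovered signal. Less soluble protein with inhibitor suggests a handling artifact. The drug's own contribution is unproven, and cardiomyocytes may behave differently, so use those coverslips to see whether the mutant is really dispersed.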